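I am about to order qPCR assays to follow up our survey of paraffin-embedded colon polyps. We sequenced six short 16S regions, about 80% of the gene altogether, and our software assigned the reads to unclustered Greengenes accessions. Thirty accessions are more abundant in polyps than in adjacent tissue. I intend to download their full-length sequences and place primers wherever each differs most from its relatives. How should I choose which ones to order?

Ordering straight from that list could give you assays for sequences that were never in your tissue. With a panel like yours, only about 40% of unclustered entries are unique even without read errors, compared with about 20% for V4. The others have relatives differing only outside the reads, exactly where you might place a primer. Those rates come from one panel, and your thirty may differ, so check them directly.

1. Collapse duplicate references. Expand entries with up to three ambiguous bases, and discard those with more.
2. Run in silico PCR on the whole database, allowing about two mismatches per primer. Keep only the bases you actually read, excluding primers.
3. Group entries that are identical across all six regions, recording failed amplification as a separate state. Count the fraction that amplify and are alone, and look up the groups containing your thirty accessions.
4. Sort your reads into regions by primer, and fit a single abundance vector per sample by maximum likelihood. Repeat the polyp comparison on groups, since splitting reads among tied accessions can distort it.
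5. Check precision and recall on a mock community. For each organism, calculate exp(−Σ q ln q), where q is the normalised frequency of each candidate sequence. This is the effective number of candidates. It can fall enormously as regions are added and still remain well above one.
6. For enriched groups with one member, design against that sequence, preferably within the bases you observed. For larger groups, target sequence shared by all members, and label the assay as detecting the group. Check either kind for matches elsewhere in the database.
7. If you need one particular member, first sequence a short additional amplicon spanning the positions that separate it from the rest.

Order assays for the targets that remain enriched and pass the specificity check.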